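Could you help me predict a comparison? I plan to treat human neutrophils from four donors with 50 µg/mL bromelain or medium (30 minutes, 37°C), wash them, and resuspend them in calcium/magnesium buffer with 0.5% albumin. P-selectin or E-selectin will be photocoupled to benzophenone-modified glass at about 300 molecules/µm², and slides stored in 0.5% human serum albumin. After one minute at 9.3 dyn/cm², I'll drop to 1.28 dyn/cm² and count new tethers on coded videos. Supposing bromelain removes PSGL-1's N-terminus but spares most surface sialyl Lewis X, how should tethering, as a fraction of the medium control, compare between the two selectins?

Tethering should fall to a small fraction of control on P-selectin, while staying near control, or dropping only modestly, on E-selectin.

P-selectin binds the N-terminal tip of PSGL-1, where it recognises sulfated tyrosines together with a neighbouring O-glycan bearing sialyl Lewis X. Once that tip is gone, sialyl Lewis X elsewhere on the cell is a poor substitute. E-selectin doesn't need the sulfotyrosines and can use sialylated, fucosylated glycans on several glycoproteins and on glycolipids. On your supposition, most of those remain available.

Could cells sticking to the modified glass or albumin blur the comparison? Such contacts would have to make up a sizeable share of your counts, and that is unlikely here. Albumin covers the surface and is also in the buffer. Neutrophils can adhere to it through β2 integrins when settled or barely moving, but those bonds capture flowing cells very poorly at 1.28 dyn/cm², whereas selectins at 300 molecules/µm² capture them efficiently. The preceding high shear also clears loosely settled cells, and you count only new tethers. An occasional background event might lift the residual P-selectin count slightly, but it wouldn't erase the difference.

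With each donor normalised to their own medium control, expect the fraction retained to be clearly higher on E-selectin than on P-selectin.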